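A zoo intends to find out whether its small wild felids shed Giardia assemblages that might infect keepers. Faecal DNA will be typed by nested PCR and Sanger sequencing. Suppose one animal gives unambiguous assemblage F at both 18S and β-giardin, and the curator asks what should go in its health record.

**1. Is the typing finished?**

No. In pet cats, samples with this result can give assemblage B at glutamate dehydrogenase (GDH), probably because each assay is partial to different assemblages. Wild felids may behave likewise. Run GDH on this sample, and all three loci on every other.

**2. Would a GDH result without B clear the animal?**

It would not. GDH fails in most domestic cats, and a failure carries no information about B. Even a readable F sequence falls short of proving absence. To learn what the assays can detect, run each in replicate on B alone and on B mixed with F, varying the ratio and dilution in faecal extract and including blanks.

**3. What should the curator record?**

The record should give the assemblages found and the loci that yielded sequence, with conflicts repeated alongside blanks. If B appears, enter it as potentially zoonotic. If it does not, enter "no B detected" down to the ratio reliably recovered, or "undetermined" if the control mixtures lost their B.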